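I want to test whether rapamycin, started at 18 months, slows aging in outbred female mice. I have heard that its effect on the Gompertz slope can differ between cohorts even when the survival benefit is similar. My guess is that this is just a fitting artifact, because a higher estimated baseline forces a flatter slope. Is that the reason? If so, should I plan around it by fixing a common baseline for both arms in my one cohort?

The disagreement does occur in these mice across feeding and housing conditions, and the parameters do trade off. Nobody has shown that the trade-off causes it, though. Rapamycin might really act at different ages under different conditions. Fixing the baseline would simply assume part of your answer.

Leave both parameters free, and report Kaplan–Meier curves and the hazard ratio from this cohort. Then start independent cohorts at 18 months and compare slope and baseline effects directly. Claim slower aging only for conditions where the flatter slope recurs.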